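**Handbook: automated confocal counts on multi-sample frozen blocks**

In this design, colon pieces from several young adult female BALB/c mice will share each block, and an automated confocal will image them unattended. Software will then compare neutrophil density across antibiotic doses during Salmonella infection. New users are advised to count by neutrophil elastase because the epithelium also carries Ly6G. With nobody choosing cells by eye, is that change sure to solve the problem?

Elastase works for identifying neutrophils in frozen colon from these mice, and you can adopt it directly. No stain guarantees perfect automated counts, but this one stops the count from depending on epithelial Ly6G. Distal colonocytes express Ly6G themselves and stain strongly before and during infection, however the microscope is operated.

1. **Embed mapped proximal and distal pieces, including healthy controls.** Proximal epithelium has little or no Ly6G, so a difference in position can pass for a dose effect in that channel.
2. **Cut frozen sections at 10 µm.** Equal thickness keeps counts per area comparable.
3. **Fix in 4% paraformaldehyde for 15 minutes at room temperature.** This preserves the tissue's structure.
4. **Permeabilise in 0.3% Triton X-100/PBS for 10 minutes at room temperature.** The antibody must reach elastase inside cells.
5. **Block for 1 hour in 3% BSA/PBS.** This reduces nonspecific binding, although it cannot remove a signal that colonocytes really express.
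6. **Apply conjugated elastase and Ly6G antibodies overnight at 4 °C.** Separate channels distinguish neutrophils from Ly6G-bearing lining.
7. **Wash in PBS/0.1% Tween-20, stain with phalloidin for 30 minutes and mount with DAPI.** These stains provide cell outlines and nuclei.
8. **Acquire every piece with the same confocal settings.** The software needs comparable images to apply one counting rule.

Subtracting the epithelium from the Ly6G image is a less certain remedy. An EpCAM or E-cadherin mask is the first thing to try when a project must have Ly6G-based counts, but it is untested and could miss neutrophils within the epithelium.

For the dose comparison, set the software to count nucleated, elastase-positive cells per square millimetre, average the fields for each mouse and compare doses within each segment.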